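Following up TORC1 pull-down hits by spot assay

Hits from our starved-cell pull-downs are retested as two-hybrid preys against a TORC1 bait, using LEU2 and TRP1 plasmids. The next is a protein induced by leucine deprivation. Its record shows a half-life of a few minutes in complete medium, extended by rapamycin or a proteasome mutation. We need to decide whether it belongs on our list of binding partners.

The telling detail is the short half-life in complete medium: assay plates also feed cells, so this prey may vanish before reporting. Target the proteasome first. Rapamycin disturbs the bait, stops growth at 200 ng/mL, and may not protect at lower doses.

1. Prepare −Leu/−Trp dextrose agar and separate versions also lacking histidine or adenine, so weak signals survive selection.
2. At 55°C, add **75 µM MG-132, 0.5% DMSO and 0.003% SDS**. Each liter takes 5 mL of 15 mM drug in DMSO and 0.3 mL of 10% SDS, which lets standard strains absorb it.
3. Pour DMSO/SDS-only counterparts to reveal drug toxicity, and cut the dose if necessary.
4. Spot the hit and both control preys in tenfold steps from OD600 1, so that inocula match.
5. After three days at 30°C, require better selective growth than the negative control, with similar −Leu/−Trp growth to exclude fitness differences.
6. Check stabilization by immunoblot before dropping a hit, as these conditions rest on sparse evidence. Confirm positives biochemically, because many proteins accumulate.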